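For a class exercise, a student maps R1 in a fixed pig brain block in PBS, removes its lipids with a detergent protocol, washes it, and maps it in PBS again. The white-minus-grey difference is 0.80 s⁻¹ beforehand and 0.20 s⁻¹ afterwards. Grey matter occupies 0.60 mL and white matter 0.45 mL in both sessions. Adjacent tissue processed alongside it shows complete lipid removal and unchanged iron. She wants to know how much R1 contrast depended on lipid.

Question 1. When does a change in tissue size make this kind of comparison overstate the role of lipid?

It does so when clearing leaves the tissue swollen. Hydrogel-embedded blocks cleared with SDS can reach about three times their volume, and the added water weakens the contrast from the material left behind. Such blocks need another scan after shrinking to about their original size in 47.5% 2,2′-thiodiethanol (TDE).

Question 2. Does this student's block need that extra scan?

It does not. Both tissue volumes are the same as at baseline, so her scans already match in volume as well as buffer. There is no swelling to reverse, and TDE would introduce relaxation effects of its own.

Question 3. What should she calculate and conclude?

She should use the ordinary fraction lost, 1 − 0.20/0.80 = 0.75. Since the adjacent tissue shows neither leftover lipid nor iron loss, she can reasonably attribute the loss of about three quarters of this block's R1 contrast to lipid removal.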